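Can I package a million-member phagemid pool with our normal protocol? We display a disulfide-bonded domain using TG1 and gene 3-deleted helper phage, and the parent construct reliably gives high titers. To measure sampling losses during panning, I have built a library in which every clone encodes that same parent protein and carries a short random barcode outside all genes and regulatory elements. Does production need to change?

No, superinfect your TG1 culture as usual. Yields can collapse when a library contains heavily randomized proteins, possibly because phagemids encoding harmful variants spread between producers through F pili. That is when it helps to electroporate the plasmid pool into F-negative cells already carrying helper.

Your barcodes leave the protein unchanged, so every member makes a fusion that you already know packages well. Grow to mid-log phase, add helper, select overnight and titer the supernatant on TG1. An extra electroporation would only add another opportunity to lose barcodes.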